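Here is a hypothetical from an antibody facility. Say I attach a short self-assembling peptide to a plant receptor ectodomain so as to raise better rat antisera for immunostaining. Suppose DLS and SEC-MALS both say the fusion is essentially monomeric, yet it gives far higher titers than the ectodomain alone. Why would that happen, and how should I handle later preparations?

That pattern is real in mice for a β-annulus peptide on one viral receptor-binding domain. There, the seemingly monomeric fusion also comes off immobilized receptor a little more slowly and remains in lymph nodes longer, so similar size does not mean similar behavior.

Nobody has pinned down why. The molecules might associate weakly and reversibly, perhaps more readily in tissue. A small amount of stable aggregate could be responsible. Interaction with antigen-presenting cells is another idea, so far untested. Higher titers cannot distinguish among these.

For a plant protein in rats, establish the gain yourself. Compare fusion and plain ectodomain in about six animals each, after prime and boost, with boundaries, tags, purification, endotoxin, dose and adjuvant all matched. Above all, demand no particles and don't trim the affinity-purified material to its monomer peak, since you don't know which species matters.

Choosing by immunization consumes more rats and hasn't been weighed against other ways of choosing. If the fusion clearly wins and a second batch does too, use it, and recheck in animals whenever you alter the purification.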